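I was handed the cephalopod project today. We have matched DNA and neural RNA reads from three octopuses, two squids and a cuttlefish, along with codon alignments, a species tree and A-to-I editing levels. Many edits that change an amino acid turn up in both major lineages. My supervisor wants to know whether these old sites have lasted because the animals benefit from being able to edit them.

My first thought is to drop edits that restore an ancestral amino acid, since they look like repairs. But that history only tells me G was once tolerated, which useful editing also requires. A nonrestorative site could also prefer G today. I'll keep everything and ask how many sites should have become G if editability were worthless.

1. I'll take one ancestor-to-descendant path at a time. Becoming G erases editing, so the tested descendant stays out of both the ancestral editing calls and the conservation filter. I need editing in two other species, at least one descended from that ancestor, and I'll average their levels.

2. I'll count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw).

3. If weak sites prefer A, and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A. That leaves at least NG = N − NA preferring G.

4. I'll get the path's background nonsynonymous and synonymous A-to-G rates, RN and RS, from ancestral adenosines retained in two other species.

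5. Sites preferring G should reach it at least neutrally, so I expect no fewer than NA × RN + NG × RS substitutions.

6. I'll repeatedly draw all editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the share of totals at or below my observed count.

7. Given a deficit, I'll remove a never-substituting share of N until the simulated median matches. That share estimates the adaptive fraction without naming any site.

Labs disagree, for unresolved reasons, on whether these sites become G less or more often than synonymous edited sites. Before believing my answer, I must vary species sampling and the ancestral editing rule separately. I'll also try other trees, other thresholds, and backgrounds from edited genes, over 200 bases from recoding sites. Overlapping paths aren't replicates, and short ones may lack power.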